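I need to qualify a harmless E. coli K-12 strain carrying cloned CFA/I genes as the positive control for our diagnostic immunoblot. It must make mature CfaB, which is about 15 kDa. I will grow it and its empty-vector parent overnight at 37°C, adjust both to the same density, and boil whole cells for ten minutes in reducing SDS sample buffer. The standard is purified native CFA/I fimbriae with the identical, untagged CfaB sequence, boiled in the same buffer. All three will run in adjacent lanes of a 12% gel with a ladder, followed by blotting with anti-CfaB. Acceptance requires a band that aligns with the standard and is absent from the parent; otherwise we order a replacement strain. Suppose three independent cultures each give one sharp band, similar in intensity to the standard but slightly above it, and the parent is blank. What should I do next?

A band that reacts with anti-CfaB, appears in three cultures and is missing from the parent is almost certainly a product of the cloned genes. Its consistency argues against a single badly run lane. The sequences are identical and untagged, and both samples were boiled in the same reducing buffer, so neither a tag nor different denaturation is a likely cause of the offset. An undissociated dimer would run much higher.

CfaB is made with a signal peptide that is removed during export, and an uncleaved precursor would be about 2 kDa larger. That would fit a slightly higher band and would be a real failure, since I need the mature protein. However, K-12 has the normal export machinery, and if that were merely overloaded I would expect some mature protein beneath the precursor. One sharp band makes me doubt this explanation without excluding it.

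The lanes also differ in what else they contain. The standard is nearly pure, whereas the strain's CfaB travels with a whole cell's proteins, salts and lipopolysaccharide. A 15 kDa protein runs near the front of an ordinary 12% gel, where that material can alter migration. Identical molecules could therefore sit at slightly different heights, and they would do so in every replicate. Matching band intensities does not match this background, and the blank parent cannot show a displacement. If this is the cause, I would discard a good strain and probably see its replacement fail in the same way.

I lean towards that explanation, but not enough to qualify a diagnostic control on it. Mixing the samples separates the possibilities, because a lane effect will move the standard too, while a true size difference will persist.

Before ordering anything, I will run one more blot with standard spiked into parent lysate, the candidate alone, and candidate mixed with standard, keeping the lysate loads equal. If the spiked standard aligns with the candidate and the mixture gives one sharp band, I will accept the strain. A persistent offset and a doublet will mean replacing it.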